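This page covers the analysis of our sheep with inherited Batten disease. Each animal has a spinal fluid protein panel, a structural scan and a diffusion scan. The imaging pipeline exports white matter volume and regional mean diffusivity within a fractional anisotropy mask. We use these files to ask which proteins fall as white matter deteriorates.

1. Measure the ventricles. Their expansion may dilute proteins and inflate diffusivity, linking the two despite masking and adjustment for white matter volume.
2. Regress ventricular on intracranial volume and standardize the residuals, to allow for skull size.
3. Fit each protein and region with and without those residuals in the same sheep, because proteins may respond differently.
4. Compare coefficients and confidence intervals, since the sparse human evidence may not transfer.
5. Call stable associations independent of ventricle size and greatly weakened ones unresolved, because the disease itself also enlarges ventricles.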